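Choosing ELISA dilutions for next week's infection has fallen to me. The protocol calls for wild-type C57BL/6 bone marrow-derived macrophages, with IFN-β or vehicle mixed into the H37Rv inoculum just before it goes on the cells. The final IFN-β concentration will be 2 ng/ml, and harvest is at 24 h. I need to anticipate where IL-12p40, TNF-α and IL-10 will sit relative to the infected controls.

The thing that could upset my estimate is a long exposure to IFN-β before infection. After 8 to 12 h with this dose alone, these macrophages make extra IL-12p40 and somewhat more TNF-α on infection, so samples I had assumed were weak could overshoot the curve.

Here the interferon is in the inoculum and reaches the cells with the bacteria. The familiar expectation therefore holds. IL-10 will be higher, TNF-α lower, and IL-12p40 near a third of control. Additional dosing times would tell me nothing I need for this job.

For the infected vehicle wells, I will keep our normal dilutions. For treated wells, I will run the normal dilution plus a roughly threefold less dilute sample for IL-12p40, a less dilute one for TNF-α, and a more dilute one for IL-10. Treated and control samples will share a plate, and I will correct for dilution before comparing them. I am drawing up the plate map on that basis and leaving the protocol as written.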